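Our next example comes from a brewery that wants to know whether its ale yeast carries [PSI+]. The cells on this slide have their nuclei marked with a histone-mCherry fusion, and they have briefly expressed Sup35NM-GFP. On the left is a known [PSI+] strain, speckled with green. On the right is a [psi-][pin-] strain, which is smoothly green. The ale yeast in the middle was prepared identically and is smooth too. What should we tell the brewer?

Look first at the known positive, because a smooth cell means something only if the same construct can light up aggregates that are already there. The left panel is speckled, so that requirement is met.

When would it fail? If you attach mCherry to Sup35NM, even strains that carry the prion usually look smooth. We think the fusion is clipped into pieces that still shine but cannot join the aggregates, although that has not been proved. With such pictures alone, you would have to withhold judgment and retest using GFP or TagRFP-T.

Now notice where the mCherry sits on our slide. It is on a histone, and all it does is show us the nucleus. The protein reporting on the prion carries GFP, so we can read the green channel in the normal way.

Work out the proportion of speckled cells in each panel, setting aside any rings or rods. The middle panel matches the right and differs plainly from the left. We tell the brewer that the yeast scores as [psi-], and we run the customary confirmation for SDS-resistant Sup35.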